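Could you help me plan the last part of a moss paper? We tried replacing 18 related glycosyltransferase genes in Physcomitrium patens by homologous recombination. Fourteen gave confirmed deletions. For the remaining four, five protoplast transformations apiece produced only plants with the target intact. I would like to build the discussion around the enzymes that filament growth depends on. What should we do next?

Your data leave those four undetermined. All five transformations shared the same targeting arms and locus, so a technical obstacle would have persisted throughout.

Start by estimating how often your procedure misses genes already known to be dispensable. I have no dependable figure for your moss system, but even a rate of 15% would produce about three failures among 18 targets. Since related enzymes often cover for each other, those could easily outnumber real lethals.

Next, look for published, genotyped deletions of the four. A viable one answers the question for its growth conditions, whereas an RNAi phenotype is only a lead.

For the rest, flank the catalytic region with loxP sites and induce Cre. Verify that the DNA is removed and, if you can detect it, that the protein disappears. Compare filament growth with mock-treated tissue over several doublings, preferably in independent lines.

Claim essentiality only where confirmed loss halts growth. Continued growth, however slow, means dispensable on that medium. Anything you cannot test should appear as "undetermined, no deletion recovered" and stay outside your essential total.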